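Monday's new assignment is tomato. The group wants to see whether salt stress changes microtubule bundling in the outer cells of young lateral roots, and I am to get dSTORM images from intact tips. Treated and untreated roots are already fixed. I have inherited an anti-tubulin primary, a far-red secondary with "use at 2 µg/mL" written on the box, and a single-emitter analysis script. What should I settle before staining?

The number on the box worries me most. Tomato walls will also restrict TIRF, so surplus dye will glow from other planes while blinks pile up within bundles, possibly leaving nothing traceable. I'll leave the primary at about 1 µg/mL and give spare tips 0.02, 0.04, 0.1 or 0.4 µg/mL secondary. The winner is whichever localizes most precisely without opening gaps in filaments. My guess is 0.04-0.1, but that rests on slim Arabidopsis evidence, with mixed results elsewhere. I'll check those reconstructions before committing the salt samples.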